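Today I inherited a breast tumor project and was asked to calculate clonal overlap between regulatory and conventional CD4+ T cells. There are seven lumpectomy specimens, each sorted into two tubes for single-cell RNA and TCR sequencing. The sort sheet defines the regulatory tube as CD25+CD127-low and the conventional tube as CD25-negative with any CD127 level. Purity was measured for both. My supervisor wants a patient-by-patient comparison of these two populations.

With breast tumors, I need to know what went into the conventional tube. If it holds everything outside the Treg gate, it includes CD25+CD127+ cells. In this tissue those can resemble activated Tregs, with FOXP3, CCR8, LAYN and CTLA4, and their shared clones can inflate apparent overlap between lineages.

Our conventional gate required cells to be CD25-negative, so the double-positive population was collected in neither tube. That source of inflation is absent, and the ordinary two-population comparison answers the question.

First, I will remove doublets and poor-quality cells, then define clones by paired alpha and beta chains within each patient.

Second, I will do the routine identity check. I expect FOXP3, IL2RA and CTLA4 in the regulatory tube, and more IL7R, CD40LG and TCF7 in the conventional tube. I will flag any regulatory-gate cells with little FOXP3 and abundant CXCL13, PDCD1 and IFNG as uncertain.

Third, I will divide each clone's cell count by its tube's total, giving frequency r among Tregs and c among conventional cells. Morisita–Horn similarity is 2Σ(rc)/(Σr² + Σc²), running from zero for no sharing to one for identical frequencies.

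Fourth, I will sum r over the shared clones to show what fraction of Tregs belongs to clones also found among conventional cells.

Fifth, I will check those clones against measured purity. An impurity of 1–3% could account for a clone that is large in one tube and barely present in the other.

I will report the seven patients separately, with cell counts and gate definitions, because small samples can miss shared clones. The results will describe the two populations we sorted, and I will draw no direction of conversion from them. Nothing needs regating, so I can start on the clone tables.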